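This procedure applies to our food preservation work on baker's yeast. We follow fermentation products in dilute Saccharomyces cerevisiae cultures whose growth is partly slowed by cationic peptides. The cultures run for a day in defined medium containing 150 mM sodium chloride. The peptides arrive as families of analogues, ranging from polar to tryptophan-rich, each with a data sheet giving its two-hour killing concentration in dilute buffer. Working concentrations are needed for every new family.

1. Titrate every analogue in the actual medium, matching inoculum and duration. One shared salt correction fails because relatives can differ thirtyfold in the adjustment they need.
2. Extend the dilutions well below the data sheet value. Tryptophan-rich analogues may tolerate salt and stop sparse cultures at that value.
3. Use one quarter to one half of each concentration giving 90% metabolic inhibition, so that biomass remains.
4. Confirm partial growth and mostly intact membranes, because this guidance comes from limited Candida evidence and may differ in baker's yeast.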